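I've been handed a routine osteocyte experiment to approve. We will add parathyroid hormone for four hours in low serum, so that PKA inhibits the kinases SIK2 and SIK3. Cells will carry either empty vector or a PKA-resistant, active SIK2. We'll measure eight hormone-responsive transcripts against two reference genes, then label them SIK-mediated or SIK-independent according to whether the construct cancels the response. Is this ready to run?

The labels refer to a family, yet the construct protects just one member from a signal that hits both. Related kinases can look after different targets. When they do, keeping one active leaves the other's targets responding to treatment as though nothing had been added.

Here the hormone will still inhibit SIK3. Any transcript governed mainly by SIK3 would land in the independent column, and we'd underestimate how much of the response uses SIKs. Success with the other transcripts wouldn't expose the mistake. I don't know how these eight are apportioned, but if only some are rescued, different isoform duties would be a leading explanation.

I'll approve it with additions. We need SIK2 and SIK3 knocked down one at a time, with the untargeted kinase shown to be intact, and all eight transcripts read on the same plate. If the singles do nothing, we'll combine them. Two distinct pan-SIK inhibitors without hormone should mimic the responses that use this family, and PKA knockdown during treatment should weaken them. Any transcript that follows SIK3 then gets a rescue attempt with active SIK3. Meanwhile, I'm renaming the second column "not restored by SIK2".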